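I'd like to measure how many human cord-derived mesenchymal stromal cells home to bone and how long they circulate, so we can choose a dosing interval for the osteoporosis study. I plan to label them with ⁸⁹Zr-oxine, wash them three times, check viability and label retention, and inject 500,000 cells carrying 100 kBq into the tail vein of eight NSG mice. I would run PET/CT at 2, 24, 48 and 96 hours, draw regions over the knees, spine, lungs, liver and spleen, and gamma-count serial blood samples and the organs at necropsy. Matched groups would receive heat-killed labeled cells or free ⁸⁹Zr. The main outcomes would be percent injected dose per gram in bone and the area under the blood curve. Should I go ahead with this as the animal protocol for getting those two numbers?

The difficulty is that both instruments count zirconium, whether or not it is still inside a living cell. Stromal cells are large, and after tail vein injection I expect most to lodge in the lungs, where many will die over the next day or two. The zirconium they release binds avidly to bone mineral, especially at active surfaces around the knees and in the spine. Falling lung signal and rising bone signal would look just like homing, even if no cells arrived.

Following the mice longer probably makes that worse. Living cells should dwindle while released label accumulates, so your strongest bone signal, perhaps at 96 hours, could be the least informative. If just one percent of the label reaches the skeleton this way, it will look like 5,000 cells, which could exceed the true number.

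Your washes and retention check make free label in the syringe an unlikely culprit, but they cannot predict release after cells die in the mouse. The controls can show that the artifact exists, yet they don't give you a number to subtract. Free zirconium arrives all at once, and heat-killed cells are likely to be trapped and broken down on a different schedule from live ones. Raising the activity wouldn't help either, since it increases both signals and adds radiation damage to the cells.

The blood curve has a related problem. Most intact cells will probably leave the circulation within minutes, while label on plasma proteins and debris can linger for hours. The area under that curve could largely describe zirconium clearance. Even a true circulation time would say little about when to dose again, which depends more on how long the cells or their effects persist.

Both measurements suffer because released zirconium stays in the mouse, so can we get it excreted before it reaches bone? Deferoxamine is the standard chelator for this metal and is already used as a drug. It enters cells poorly and its zirconium complex leaves in the urine, so it should capture escaped label while largely sparing that inside living cells. It needs to be there from the start, because metal bound to mineral will be hard to retrieve, and it needs repeating, because it clears quickly while cells keep dying.

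As written, the protocol risks inflating both numbers, so I would add deferoxamine before submitting it. A regimen that has worked experimentally in mice, though the evidence is limited, is 50 mg/kg intramuscularly, beginning 30 minutes before the cells and continuing three times daily until the last scan. Keep one labeled group without chelator to show how much background it removes, and check the blood curve against human-specific qPCR, sampling from the first few minutes. Then let persistence in bone guide a provisional dosing interval, remembering that engulfed debris may still carry some label.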